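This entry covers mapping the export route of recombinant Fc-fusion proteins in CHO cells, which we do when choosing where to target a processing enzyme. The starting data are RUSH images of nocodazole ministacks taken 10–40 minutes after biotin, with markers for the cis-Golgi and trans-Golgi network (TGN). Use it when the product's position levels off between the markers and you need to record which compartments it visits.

1. Withhold any bypass call, because incoming cis cargo and accumulated TGN cargo average to an intermediate position.
2. Continue to 60 minutes or beyond, so the ER drains while Golgi signal remains.
3. Examine plateau samples by immunogold electron microscopy, which separates those pools.
4. Blot a furin-cleavable version, since mostly intact cellular product with only cleaved secreted product supports TGN transit.
5. Record transit only if all three agree. Evidence is chiefly from HeLa and mixed elsewhere, so confirm it in your clone.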